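A cationic peptide's killing concentration in low-salt buffer does not tell you its sublethal dose in growth medium, even if you know the correction for a close relative. Against Candida albicans, one hydrophobic, tryptophan-rich peptide inhibits dilute RPMI cultures by 90% over 24 hours at the same concentration that kills 99.9% of cells in buffer in two hours. A less hydrophobic analogue, slightly stronger in buffer, needs about 30 times its own buffer concentration.

The usual move, raising every dose because salt weakens these peptides, therefore overshoots for the first peptide. Outside biofilms, its sublethal dose in RPMI lies below that buffer killing concentration.

Different sensitivity to salt is a possible explanation, though other RPMI components could be responsible. In phosphate-buffered saline, the less hydrophobic peptide stops killing. The tryptophan-rich one is weakened there but needs no increase in dilute RPMI cultures, so weaker killing in saline does not justify raising the RPMI dose. Hydrophobicity and aromatic residues are not established predictors of which peptide will keep its activity.

Titrate each peptide separately, with an untreated control, at the cell density and exposure time you will use.

1. Make twofold dilutions in your final medium, extending below the buffer killing concentration as well as above it. A workable range for these peptides is 0.4–100 μM.
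2. Read metabolic activity by XTT reduction, or measure hyphal length if you study filamentation. With XTT, locate the concentration that cuts activity by 90% (IC90), and try doses below it first.
3. Check membranes with Sytox Orange, and choose a dose with a partial effect and mostly intact membranes. Less than one twofold step can separate a partial effect from permeabilisation, so use finer steps if no dose qualifies. Intact membranes do not prove survival, so count colonies if that matters.

Do not automatically raise the dose for a short exposure of a denser culture. At 10^6 cells/ml in RPMI, both peptides permeabilise cells within 90 minutes at their dilute-culture IC90s. However, fully preventing biofilm over 24 hours takes two to four times those concentrations, and suppressing mature biofilm takes more still. In 50% plasma, neither peptide kills at up to 100 μM. Measure again whenever conditions change.

This pattern is known for just one pair of cecropin D-derived peptides and one strain. How far it extends to other peptides, strains or media is not established, so titrate in those cases too.

Take each dose from that peptide's own curve in your own medium, even when this puts it below the buffer killing concentration.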